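When does a culture stop being what its label says? Yeast that grow poorly on two overlapping fragments of an essential gene can recover the intact protein after one unselected night. Cells that rebuild the gene probably outpace their neighbors, and the strain's defects then look mild.

Mammalian cultures making a DNA base editor change more slowly. After roughly three weeks, measured editing can decline, possibly because cells with little editor escape its toxicity. Both cases suggest that unequal reproduction can rewrite a population's membership before anyone measures it.

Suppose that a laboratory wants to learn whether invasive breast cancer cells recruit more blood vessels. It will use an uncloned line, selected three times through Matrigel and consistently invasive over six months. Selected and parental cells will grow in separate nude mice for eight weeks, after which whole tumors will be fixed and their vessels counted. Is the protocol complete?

Eight weeks in a mouse correspond to the yeast's night without selection, and parental-like cells left by enrichment are the potential winners. If they take over, both groups will bear essentially parental tumors, and a real difference in vessel recruitment could be dismissed. Earlier harvesting helps in editing screens, but no safe window is known here, and the competitors may be plentiful from the outset.

The protocol must establish whose tumors these are, because a stably invasive line can owe nearly all its growth in animals to parental-like cells. Find a distinguishing marker, such as DNA content, and measure the selected cells' share of the inoculum. Reserve an unfixed portion of every lesion and compare their share among its human nuclei. Confirm ancestry by copy number, then assign each vessel count to the population actually recovered.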